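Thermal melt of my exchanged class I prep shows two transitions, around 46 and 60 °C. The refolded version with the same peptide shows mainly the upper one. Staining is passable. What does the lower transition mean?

The lower transition most likely represents molecules that never acquired your peptide, while the 60 °C species matches your correctly loaded reference. That mixture would still stain passably, though with fewer functional arms per tetramer.

The candidates, in order, are:

1. Placeholder peptide remains bound. This is likely if the starting monomer also melts near 46 °C. Repeat with more peptide, around a 50-fold molar excess, and a longer exchange or fuller UV cleavage.
2. Some molecules are empty, having lost the placeholder without reloading. Use fresh, fully dissolved peptide, have it present throughout the exchange, and spin out aggregates afterwards.
3. If you used a chaperone such as TAPBPR, it may be contributing its own transition. Check on a gel and remove it by size exclusion or its tag. With H-2Dd, first load overnight at 4 °C with a tenfold peptide excess, since TAPBPR can stay bound after a short exchange and won't wash away.

The quickest test is to melt the starting monomer, a no-peptide exchange, your prep, and your prep after overnight incubation with extra peptide, all in matched buffer and DMSO. Include chaperone alone if relevant. If extra peptide shifts signal from 46 to 60 °C, loading was incomplete.

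Don't read peak sizes as exact proportions, because species differ in signal and β2-microglobulin also melts near 60 °C. For counting bright populations, the prep is probably adequate. For dim cells or avidity comparisons, improve the exchange or use the refolded material.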